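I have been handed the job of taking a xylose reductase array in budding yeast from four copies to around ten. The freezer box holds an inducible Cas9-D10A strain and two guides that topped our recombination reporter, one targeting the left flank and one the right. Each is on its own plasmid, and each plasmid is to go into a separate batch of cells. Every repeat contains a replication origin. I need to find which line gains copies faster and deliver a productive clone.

Two top guides on opposite flanks make me pause. If they were expressed in the same cell, I would pair one with a moderate or weak partner instead, since two strong nicks around an array can be less than additive or fail to expand it. But these plasmids go into separate cells. Each array will be nicked on just one side, so there is no second nick to interfere. The strongest guides are the sensible choice, and a single nick may well suffice for ten copies. I will keep the plan.

I need three strains: left guide, right guide, and a no-guide control to show any spontaneous drift. The reporter ranking is a good starting point, although activity can change with position, and comparing the two lines will reveal that directly. The origin is already in the repeat, which should help.

I will take a starting DNA sample, then induce at least three cultures of each strain for about three days. At every passage I must record the density at the beginning and the end. Summing log2(final density / initial density) across passages gives the number of generations.

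Next comes qPCR against a single-copy reference to get mean copy number. For each culture, I will calculate (final copies − initial copies) / generations. Dividing by generations keeps a faster-growing line from looking like it has the better guide. I will compare the replicate rates with each other and with the control. There is no synergy to calculate, because no cell carries a pair.

If the better line is still short of ten, I can use its rate to estimate how much longer to induce. Then I will stop induction, streak for colonies, and measure individual clones, since a culture average hides their spread. Long reads will confirm that the copies are in tandem. The clone I hand over will be chosen by its performance on xylose, because the longest array need not work best.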